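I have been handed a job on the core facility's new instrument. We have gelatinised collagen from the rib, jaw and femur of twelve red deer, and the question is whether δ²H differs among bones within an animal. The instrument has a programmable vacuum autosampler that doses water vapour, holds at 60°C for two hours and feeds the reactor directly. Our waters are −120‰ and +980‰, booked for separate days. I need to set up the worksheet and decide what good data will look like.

My first instinct is to enter 20% exchangeable hydrogen, or perhaps half that for such mild heating. But the usual 17–25% is mostly from offline equilibration, possibly swollen by re-adsorbed water, and scaling it down doesn't make it relevant to a closed system. For online treatment like ours I should start from about 6%, with roughly 5–10% plausible. Our gap is 1100‰, so I expect pairs about 66‰ apart, perhaps 55–110‰.

The wrong fraction would matter. For collagen near 0‰ in our light water, using 20% when 6% exchanged would add about 21‰. Any fixed fraction could also turn differences in exchange into apparent differences among bones. Each extract needs its own.

I will weigh two 0.3–0.4 mg aliquots of each into silver capsules, one for each day. Both loads get open keratin standards, caffeine as a non-exchanging control, and sealed reference waters to put the days on one scale. I will program a flush of 200 mL/min for at least 20 minutes, then evacuation, two hours at 60°C with that day's water, and removal of leftover vapour. Analysis follows over chromium at 1100°C with the lid still shut.

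The worksheet needs three formulas:

f = (δheavy aliquot − δlight aliquot) / (1100α)

δex = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δex) / (1 − f)

I will set the fractionation factor α to 1 and record that. Using 1.08 would move f by only about half a percentage point.

I will judge each day by its standards, aiming for about 2.5‰ precision. If f is 5–6%, I will leave the seals and timer alone. If it is near zero, I will check the dosing, and if it is well above 11%, I will look for residual moisture or contamination.

Other facilities don't all agree on the low figure, and the moisture explanation is unproven. I will run a few pairs first to see what this instrument gives.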